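When does twice the signal mean twice as much?

Porous silica particles labelled with fluorescein can become far dimmer when coated with the polymer PEG-PEI, possibly because it acidifies the dye's surroundings. Fluorescence then undercounts them. Chemists therefore dissolve the particles in alkali and read them against matching standards.

Hormone-deprived prostate cancer cells given anti-androgens can produce more fluorescence from the viability dye resazurin without becoming more numerous. Each cell appears to convert more dye, so an inhibitor resembles a growth stimulant. In both cases, treatment changes the signal per unit.

Exercise.

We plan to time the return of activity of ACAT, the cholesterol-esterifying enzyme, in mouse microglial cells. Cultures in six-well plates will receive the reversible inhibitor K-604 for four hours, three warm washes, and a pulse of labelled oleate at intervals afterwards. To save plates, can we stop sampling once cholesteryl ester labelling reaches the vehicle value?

Solution. The stopping rule assumes that a working enzyme gives the same signal whatever its history. But blocking a reaction can let its substrate collect, so each enzyme molecule works faster once freed.

Active ACAT corresponds to the particles or cells, and nearby cholesterol sets its signal per unit. Cholesterol rapidly gathers around inhibited ACAT, so labelling reaches the vehicle value before recovery is complete, and then overshoots. Stopping there would make recovery look too fast.

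Measure recovery in lysates with excess cholesterol, which, like dissolving the particles, gives every sample the same surroundings. Harvest triplicates before washout and at 15, 30, 60, 90 and 120 minutes. Lyse in buffer containing 2.5% CHAPS and 1 M KCl, and add 10 µL to 100 µL of mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). K-604 inhibition survives this preparation. Incubate with labelled oleoyl-CoA for ten minutes at 37°C, and shorten the schedule only after seeing where activity per milligram levels off near time-matched vehicle.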